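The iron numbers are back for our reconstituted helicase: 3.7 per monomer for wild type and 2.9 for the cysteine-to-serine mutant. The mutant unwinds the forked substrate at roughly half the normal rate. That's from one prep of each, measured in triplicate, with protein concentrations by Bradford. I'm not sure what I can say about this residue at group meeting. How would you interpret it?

You can say that the mutant retains substantial iron and activity, with a preliminary suggestion that this cysteine affects cluster stability or function. Whether it is a ligand remains open.

1. Triplicates of one prep measure assay precision. Prep variation or Bradford error could explain the 22% iron gap.
2. Reconstitution can refill a weakened site or leave nonspecific iron, and serine sometimes substitutes as a ligand.
3. Half the rate could mean less active protein or a slower enzyme.

For the next steps slide, I'd propose three independent preps of each plus an alanine mutant, measuring iron, sulfide and spectra before and after reconstitution. Calibrate the Bradford by amino acid analysis and compare rates per cluster. Consistent cluster loss before reconstitution would support a binding or stabilizing role.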